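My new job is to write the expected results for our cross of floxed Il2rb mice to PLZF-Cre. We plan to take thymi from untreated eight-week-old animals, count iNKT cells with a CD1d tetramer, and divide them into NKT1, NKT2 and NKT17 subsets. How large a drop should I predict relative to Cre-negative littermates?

I should predict none. Borrowing the severe germline phenotype would mislead me, because PLZF-Cre removes Il2rb late and incompletely, and even deleted cells retain some CD122. Numbers, stages and subsets stay normal. That won't make the gene dispensable, since its product will still be there. To see when the protein falls, I need CD122 staining at stages 0 to 3, dividing conditional by littermate intensity at each stage after subtracting background from both. I'll write down normal populations as the expectation and add that stain to the first harvest.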